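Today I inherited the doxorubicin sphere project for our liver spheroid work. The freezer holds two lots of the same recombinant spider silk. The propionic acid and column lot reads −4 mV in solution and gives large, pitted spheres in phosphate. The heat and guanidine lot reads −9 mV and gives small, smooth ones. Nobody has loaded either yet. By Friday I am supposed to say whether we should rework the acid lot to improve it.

Reworking might cost me an advantage. Despite that −4 mV, the pitted spheres could be twice as negative as the smooth ones and carry over 50% more drug, because assembly can flip the ranking. This is only a provisional expectation. I'll read both sphere types in 10 mM NaCl and measure what 1 mg removes overnight from 1 ml of 25 µg/ml doxorubicin. For smoothness, I'll rework just an aliquot using 20% ammonium sulfate, then 6 M guanidine thiocyanate, then dialysis against 10 mM Tris at pH 7.5. Its spheres' charge and loading will be unknown until I measure them.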